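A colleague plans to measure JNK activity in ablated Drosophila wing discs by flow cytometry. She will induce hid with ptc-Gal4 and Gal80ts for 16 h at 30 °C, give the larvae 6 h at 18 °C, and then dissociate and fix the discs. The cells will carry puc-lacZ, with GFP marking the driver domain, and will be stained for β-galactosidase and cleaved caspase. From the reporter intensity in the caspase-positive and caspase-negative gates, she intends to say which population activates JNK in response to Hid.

The plan needs a second ablation schedule before it can answer her question. After 16 h of hid and 6 h of recovery, puc-lacZ is raised in survivors and strongly reduced in dying cells. After a 6 h pulse and the same recovery, it is raised in both. Her design would suggest that only survivors ever respond, however many cells she counted.

I would revise it as follows.

1. Raise the larvae at 18 °C. Alongside the overnight group, shift a group to 30 °C for 6 h and return it to 18 °C for 6 h. This is the essential addition, although it will kill fewer cells.
2. Collect another group directly after the 6 h pulse. Caspases are active by then, but the reporter has barely changed, so this sample provides a starting point and cannot replace the recovered one.
3. Put larvae without hid through identical shifts. They show how much reporter is present without ablation.
4. Stain and gate all groups alike. Within the GFP-positive population, separate cells by cleaved caspase and compare their reporter levels with the matching control.
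5. Image some intact discs from each group. The patterns are known qualitatively in discs, so she should check that her gates reflect what is in the tissue.

Two readings should stay out of her report. A dim caspase-positive gate after the long pulse would not show that those cells never activated JNK. Apoptosis may have depleted their reporter, or they may really have had little activity, and neither explanation is established. Nor would bright GFP-positive survivors prove signaling from dying neighbors, since they were exposed to Hid themselves.

If both schedules label the same populations, she can keep hers and confine the claim to the times sampled. If they differ, as expected here, she should run a time course and report each pattern with its schedule. I recommend booking the cytometer once the short pulse with recovery is in the design.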